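An empty column headed "ail" can appear in a screen of Yersinia enterocolitica genomes even when many carry that gene. Other genes are found as usual. The database's version of ail is probably too unlike this species' version to meet the similarity threshold.

Detergent agarose gels have a blind spot too. They show sturdy aggregates of a yeast protein but handle small assemblies poorly, so samples that differ in those assemblies look alike. By different routes, both methods omit a form of their target while appearing to work.

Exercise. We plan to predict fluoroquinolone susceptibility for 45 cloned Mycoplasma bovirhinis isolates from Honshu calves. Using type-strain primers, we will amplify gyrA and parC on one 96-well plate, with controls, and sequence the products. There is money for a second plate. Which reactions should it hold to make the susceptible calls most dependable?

Solution. All these calls rely on one reference version of each target, and repeating a selective test repeats its omissions. The primers stand where the database entry and the gel did. Duplicate wild-type reads could agree perfectly while a mutation in an unamplified relative went unnoticed, leaving too many isolates labelled susceptible.

The relative to know about is parC′, found in most Japanese isolates surveyed, usually with parC. Omitting it loses something like half of the mutants.

Use the second plate for parC′, with its own primers, on all 45 isolates. Include a blank and a known carrier of both homologs, and sequence the products. Then combine the three genes' results: a GyrA Ser83 substitution plus Ser80 in either homolog predicts low susceptibility, and a susceptible call requires every homolog present to be wild type.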